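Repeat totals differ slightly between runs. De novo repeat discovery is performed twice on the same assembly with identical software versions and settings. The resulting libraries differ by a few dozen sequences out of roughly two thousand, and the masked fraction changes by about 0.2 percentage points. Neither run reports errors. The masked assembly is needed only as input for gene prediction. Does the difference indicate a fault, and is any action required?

No, this is normal variation, and no action is required. De novo tools such as RepeatModeler sample the genome randomly, so separate runs recover slightly different families, particularly among rare repeats. A shift of 0.2 percentage points should have a negligible effect on gene prediction.

Use either library, soft-mask the assembly (-xsmall in RepeatMasker) so that the predictor can still extend genes through repeats, and proceed.

Archive the chosen library and masked assembly with the run log, which in RepeatModeler records the random seed. Keeping the library is the surest way to reproduce the masking, since even a fixed seed may not give identical results in multithreaded runs.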